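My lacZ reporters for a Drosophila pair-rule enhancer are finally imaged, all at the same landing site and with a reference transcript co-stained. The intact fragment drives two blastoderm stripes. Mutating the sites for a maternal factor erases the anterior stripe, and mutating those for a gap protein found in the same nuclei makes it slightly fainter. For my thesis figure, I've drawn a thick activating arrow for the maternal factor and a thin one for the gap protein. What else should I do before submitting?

Both arrows could be wrong. The gap protein may be a strong repressor that the maternal sites normally neutralize, and slight fading can depend on the fragment used. Withhold both assignments until you know whether mutating both site sets restores the stripe.

1. Stain that double with your three existing lines. Normalize to the reference and score the stripes separately.

2. Take gap-site mutant minus intact, and double minus maternal-site mutant. A slightly negative first value with a clearly positive second indicates counter-repression. Draw a repressive bar from the gap sites, blocked by a bar from the maternal sites, which might also activate. No rescue leaves maternal activation plausible.

3. Misexpress the gap protein ventrally with every reporter. Compare exposed-minus-unexposed stripe peaks against control embryos by rank test, using roughly 10 to 25 embryos per group. Repression should emerge without maternal sites and vanish in the double. If it persists, it is probably indirect.

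4. Recheck overlapping sites, especially if the restored stripe is wider.

This reasoning has been tested on just one enhancer, so credit the sequences until you confirm the proteins independently.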